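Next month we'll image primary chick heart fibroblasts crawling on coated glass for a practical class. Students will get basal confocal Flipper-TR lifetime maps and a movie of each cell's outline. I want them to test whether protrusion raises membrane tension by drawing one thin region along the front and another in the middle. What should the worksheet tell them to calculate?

Have them calculate lifetime at increasing distances from both the advancing front and the retracting tail. On glass, a cell's last 1–2 µm can read high without any protrusion, so your two regions might give a misleading yes. A protrusion-driven gradient can reach over 10 µm inward.

Ask students whether their chick cells show a narrow peak at both ends. If neither end does, they should keep the border pixels. If both do, and only the front trace continues descending, have them try a straight-line fit past the peak and report its slope.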